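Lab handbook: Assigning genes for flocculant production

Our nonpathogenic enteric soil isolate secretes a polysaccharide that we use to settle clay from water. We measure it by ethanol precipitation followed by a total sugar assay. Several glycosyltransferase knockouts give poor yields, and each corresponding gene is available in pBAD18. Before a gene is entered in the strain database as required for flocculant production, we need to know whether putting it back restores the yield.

1. Build four strains: parent and knockout, each with empty vector or the cloned gene. Excess enzyme can cause the same defect as its absence, and the parent carrying the gene exposes this.

2. Grow starters without arabinose, so that cells enter the assay uninduced. Leave glucose out of the assay medium, because it represses the background expression that may be all you need.

3. Divide each strain between zero and 0.2% arabinose. Never omit zero, since judging from 0.2% alone can eliminate a correct gene. Preferably include 0.0002%, 0.002% and 0.02%. These are starting points, and low doses may induce some cells more than others.

4. Follow growth, harvest at a comparable phase, and divide polysaccharide by cell density. Induced cultures may lag by hours, which division alone cannot correct.

5. Calculate percent rescue at each dose as 100 × (C − M)/(W − M). C is the knockout with the gene, M the empty-vector knockout and W the empty-vector parent. Take all three from the same dose to allow for effects of arabinose itself.

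6. Read the zero-arabinose result first. Reproducible rescue there confirms complementation even if induction erases it. Adopt the lowest dose giving nearly parental yield and normal growth.

7. Compare the two parent strains. Wherever the induced gene depresses yield or growth, failed rescue cannot count against it. If the parent is unharmed and rescue is partial, raise the dose. If every dose fails, try one copy under the native promoter before rejecting the gene.

8. Score another affected trait if possible, such as lipopolysaccharide banding, across the doses. It may need a different amount of enzyme.

The evidence for suppression by excess enzyme is narrow, and the mechanism is unknown. Highly expressed genes or tight vectors may require induction, so run both conditions for every new construct.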